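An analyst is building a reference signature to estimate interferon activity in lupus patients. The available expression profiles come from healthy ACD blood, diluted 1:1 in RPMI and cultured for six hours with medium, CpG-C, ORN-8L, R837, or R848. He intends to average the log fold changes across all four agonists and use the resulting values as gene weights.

Approximate each profile as aI + bN, where I is the interferon program and N is IL-1/NF-κB inflammation. The coefficients depend on ligand chemistry and matrix as well as receptor. Here, despite expectations from isolated mononuclear cells, the oligonucleotides CpG-C and ORN-8L should have a near zero. Averaging them in roughly halves I while contributing N, so inflamed patients could appear interferon-high. Instead, use the interferon-inducing small molecules R837 and R848, retaining only established interferon-stimulated genes. Laboratories report mixed results, so first check IFIT1, MX1, and IL1B against medium in every condition.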